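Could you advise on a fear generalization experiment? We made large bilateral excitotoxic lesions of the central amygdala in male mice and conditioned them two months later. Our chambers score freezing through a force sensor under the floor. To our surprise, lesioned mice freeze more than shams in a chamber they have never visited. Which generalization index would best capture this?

The stillness appears in an unfamiliar chamber, two months after you destroyed a mostly GABAergic nucleus. Such cell loss can cause epilepsy, and novelty seems to provoke seizures. Your sensor cannot distinguish fear from a motionless seizure or postictal suppression.

Before choosing an index, record synchronized video and EEG in both groups at home, during transfer and throughout testing in another new chamber. Match freezing bouts to the trace, then score with and without seizures and their EEG recovery periods. The evidence comes from genetically targeted ablation, so your lesion's risk needs measuring directly.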